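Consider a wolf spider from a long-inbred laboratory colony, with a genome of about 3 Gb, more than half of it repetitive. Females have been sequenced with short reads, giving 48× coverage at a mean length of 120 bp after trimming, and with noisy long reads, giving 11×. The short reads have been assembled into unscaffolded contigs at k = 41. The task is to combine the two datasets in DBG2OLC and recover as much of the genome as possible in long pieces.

Most people would first supply every contig, reasoning that more input means more genome. Following the reads through the process shows why this can fail.

A read of length L contains L − k + 1 k-mers. At trimmed coverage C, unique sequence thus has a k-mer depth near D = C × (L − k + 1)/L. Here D = 48 × 80/120 = 32. A repeat with n near-identical copies collapses into a contig of depth around nD. Sequencing errors seldom recur, so their contigs lie far below D.

DBG2OLC rewrites each long read as a list of the contigs it matches, then overlaps those lists. A contig at D identifies one place. A contig at nD makes n places look alike, creating false overlaps that can fragment and shorten the assembly. Erroneous or tiny contigs identify little reliably. Since the long reads carry the sequence themselves, removing a bad anchor need not remove its bases from the result.

The procedure follows from this.

1. Plot each contig's depth against its length, and take the actual D from where long contigs gather.
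2. Retain those above roughly 300 bp and between 0.5D and 1.5D, provisionally 16 to 48, refining the limits from the plot. Accept that only a minority may survive.
3. Assemble with long reads of 1 kb or more, beginning at `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`.
4. Make an otherwise identical unfiltered run, because neither this argument nor the limited evidence predicts the size of the gain. Compare both N50 and total length as you tune, using `LD 0` for each new contig set.
5. Carry the chosen set into consensus, and polish with short reads.
6. Longer does not prove more accurate, so examine BUSCO recovery, proper pairing of remapped reads, and whether depth and insert sizes are unimodal. Many repeats will still be missing.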